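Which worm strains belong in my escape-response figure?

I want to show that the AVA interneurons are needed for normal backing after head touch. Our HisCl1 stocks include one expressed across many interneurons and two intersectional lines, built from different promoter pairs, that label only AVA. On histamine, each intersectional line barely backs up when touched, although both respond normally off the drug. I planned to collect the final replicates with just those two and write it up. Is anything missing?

Best answer: Your plan is fine, and ordinary controls will complete it.

Run both lines and wild type on plates with and without histamine. Code the plates so that the scorer is blind, touch each animal in the same way, and record whether it reverses and how far. Repeat on several days, then test whether the drug's effect depends on genotype. Also show recovery after transfer to drug-free plates, and include images of the expression patterns.

There is a circumstance in which the widely expressing stock would matter. Silencing a single cell type sometimes changes nothing, possibly because its partners take over, and dismissing the cell then would be premature. The remedy is to silence the larger group, remove HisCl1 from the candidate and look for restored behavior.

In your worms, however, shutting down AVA alone already disrupts backing, and separately built drivers agree. Nothing is masking its role, so that extra strain construction would not change your conclusion. Say that AVA is required for normal touch-evoked reversals, without implying that it acts alone.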